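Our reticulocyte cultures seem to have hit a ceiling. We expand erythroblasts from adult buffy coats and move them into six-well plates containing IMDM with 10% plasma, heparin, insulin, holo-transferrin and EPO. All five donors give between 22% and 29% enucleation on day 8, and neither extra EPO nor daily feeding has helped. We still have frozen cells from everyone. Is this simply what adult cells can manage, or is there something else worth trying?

Try replacing the IMDM with human plasma-like medium (HPLM). IMDM supplies nutrients and salts at concentrations unlike those in blood, and it can restrict differentiation even with 10% plasma. Your donors may agree because they all share that restriction. In HPLM, expect roughly half or more of the cells to enucleate by day 8, with higher cell numbers as well.

1. Thaw cells from at least three donors and split each between IMDM and HPLM. Match the density, supplements and feeding.
2. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Do not reduce the serum, since 1% supports growth but lowers enucleation.
3. Leave out insulin and heparin. If you prefer to retain 10% plasma, include 4 U/mL heparin to stop clotting.
4. If you need to avoid serum, use 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields should be similar or a little lower. Without a cholesterol source, viable counts drop within three days.
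5. Replace the medium on days 3 and 6. EPO is essential only for the first three days, whereas serum and transferrin must remain through day 6.
6. Harvest around day 8. Cell numbers level off at days 6–8, although the percentage enucleated continues to climb.
7. Score CD235a-positive, DRAQ5-negative cells, exclude extruded nuclei below about 7 µm from the counts, and verify on cytospins.
8. Choose the condition and harvest day with the highest value of viable count × enucleated fraction ÷ cells seeded.

Until then, describe your rate as day 8 enucleation in IMDM, with the base a likely limitation. Some longer IMDM protocols do reach high rates. Your own comparison matters because support for HPLM rests on one laboratory's work, and the components responsible are unknown. The resulting cells have not been tested for deformability, oxygen binding or survival in vivo.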